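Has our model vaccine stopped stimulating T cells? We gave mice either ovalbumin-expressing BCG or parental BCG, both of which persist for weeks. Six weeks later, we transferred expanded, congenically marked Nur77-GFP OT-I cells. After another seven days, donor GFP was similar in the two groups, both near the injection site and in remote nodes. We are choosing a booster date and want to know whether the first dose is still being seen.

Best answer: Declaring the antigen gone could make you schedule the booster around a false negative. A week after transfer into persistently infected mice, expanded cells can have control-level GFP even though several times more of them have divided extensively. This is known from chronic Toxoplasma and its cause is unclear, so check directly whether it applies to BCG.

Repeat the transfer, labelling with CellTrace Violet at the end of culture. Harvest nearby and remote nodes separately after seven days. Pick out donors by their congenic marker, since the most divided cells will have no detectable dye, and count those as dim as host CD8 cells. Express that count as a percentage of all recovered donors.

At each site, subtract the parental BCG average from the ovalbumin BCG average, treating independent experiments as blocks. If the gap is consistently positive, the vaccine antigen is still stimulating cells.

Do not substitute remote nodes for the parental group. They may be equally positive even with little bacterial DNA, because antigen can persist and divided cells travel.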